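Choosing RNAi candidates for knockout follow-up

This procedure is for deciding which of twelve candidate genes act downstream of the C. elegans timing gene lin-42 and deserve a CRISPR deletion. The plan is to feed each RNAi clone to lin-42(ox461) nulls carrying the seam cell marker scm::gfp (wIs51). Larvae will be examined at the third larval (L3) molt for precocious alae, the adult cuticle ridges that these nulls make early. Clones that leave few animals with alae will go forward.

1. Take wIs51 out of the design. In lin-42(ox461), this marker alone takes precocious alae from essentially every animal to almost none, so even an inert clone would qualify for a knockout.

2. Use unmarked nulls. If you need labeled seam nuclei, use elt-5::his-24::mCherry (gaIs233), with which essentially all of these nulls still form early alae.

3. Run empty-vector plates beside the candidates, at low density and 20°C. Never let the food run out, because starvation can also suppress the defect and produce a false hit.

4. Pick at least 20 animals per clone at the L3 molt, which is enough to reveal strong suppression. Recognize the stage by vulval invagination, since age is a poor guide in these nulls.

5. Record alae as absent, partial or complete under differential interference contrast optics, which require no fluorescence. Compare both the fraction with any alae and the fraction with complete alae against empty vector, since a clone could shorten ridges without removing them.

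6. Repeat any hit from a marked strain without the reporter, so that the effect can be credited to the gene. Order deletions only for genes whose knockdown suppresses alae in unmarked nulls.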